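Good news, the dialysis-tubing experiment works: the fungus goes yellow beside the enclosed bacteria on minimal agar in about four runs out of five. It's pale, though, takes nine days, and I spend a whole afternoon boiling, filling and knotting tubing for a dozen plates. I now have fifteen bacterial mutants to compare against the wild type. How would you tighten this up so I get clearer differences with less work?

I'd thin out the fungus first. Even minimal agar supports dense mycelium that can colour poorly, possibly because each cell gets too little inducer. Use agar with no added carbon or nitrogen (0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre), and feed each organism from its own small inset plug: minimal agar for the fungus, and their usual growth medium for the bacteria.

Then replace the tubing with flat membranes in six-well plates. Put about 4 mL of agar in each well, lay a sterile membrane over the bacterial plug, and spot the bacteria on top. Cut discs from your present tubing, opened into one layer, to keep the same molecular weight cutoff, and autoclave a whole batch between wet filter papers. Polycarbonate filters with 0.2 µm pores are easier still, but let proteins through too. For motile bacteria that escape over the edge, use hanging culture inserts.

Wash the bacteria in minimal medium, adjust them to an OD600 of about 1, and spot 10 µL. Give them a two-day head start, then inoculate the fungal plug, about 5 mm from the membrane, with a fixed dose, say 5 µL containing 1,000 spores, or a 4 mm plug from a growing margin. The short gap and small agar volume should bring the colour up sooner and stronger. Using frozen aliquots of one spore stock and a single batch of medium should reduce the failed runs.

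Before committing the mutants, do one wild-type pilot with your tubing as the benchmark. Compare head starts of zero and two days, and the plug layout against minimal agar with normal and quarter-strength nitrogen. Plugs may not suit every fungus, so check that yours spreads thinly and doesn't yellow from starvation alone. If they overfeed such small wells, use 90 mm plates. Choose whichever gives the largest difference from fungus alone. If the membranes disappoint, keep the tubing but use clips and prepare it in bulk.

For the screen, put a wild type, a bacteria-free membrane and four mutants on each six-well plate. Four plates then cover all fifteen, and I'd repeat that in three independent runs with positions shuffled. Discount any plate whose wild type fails. Scan the undersides daily with automatic colour correction off, and measure b*, the yellowness channel of Lab colour, in Fiji, subtracting the blank. This separates pale shades better than your eye can.

Finally, resuspend and count the bacteria from any weak inducers, because a mutant that merely grows badly will look like a signalling mutant.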